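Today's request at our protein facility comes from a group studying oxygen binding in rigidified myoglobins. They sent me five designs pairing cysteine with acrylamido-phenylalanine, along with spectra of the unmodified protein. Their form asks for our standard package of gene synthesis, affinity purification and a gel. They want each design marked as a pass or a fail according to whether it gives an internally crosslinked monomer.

Our standard package means a His tag and nickel, which can leave even good designs of this kind dimerized or oligomerized. I would risk issuing false failures. I will order untagged genes instead, isolate full-length protein on an SP cation exchange column at pH 6, and incubate it overnight around pH 8.5 so that remaining staples can form. Scoring waits until after that incubation. Because the basis for this precaution is slim, I will also put one design through our usual tagged workflow and compare the lanes.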